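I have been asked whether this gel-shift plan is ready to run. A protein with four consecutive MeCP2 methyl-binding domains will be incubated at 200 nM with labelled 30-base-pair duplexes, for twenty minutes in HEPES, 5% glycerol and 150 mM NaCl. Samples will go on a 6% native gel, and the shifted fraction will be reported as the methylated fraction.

The plan equates being bound with being recognised, and its binder is built from repeats. Repetition can turn a slight general stickiness into a stable hold. Four basic domains might therefore shift DNA by backbone charge alone, and I would overestimate methylation.

That is the probable reason why tandem GST-MBD1, without competitor DNA, can show next to no methylation preference in polarization assays at 150 mM NaCl. Telling full from hemimethylation can take 400 mM and 1.5 µM protein. Findings across labs are mixed, and my protein and format differ, so I need a pilot before approving this.

I'll incubate methylated and unmethylated standards separately at 150, 300 and 400 mM NaCl, with protein ranging up to several micromolar. The plan is ready once I have a condition that shifts nearly all the methylated standard and leaves the other mostly free.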